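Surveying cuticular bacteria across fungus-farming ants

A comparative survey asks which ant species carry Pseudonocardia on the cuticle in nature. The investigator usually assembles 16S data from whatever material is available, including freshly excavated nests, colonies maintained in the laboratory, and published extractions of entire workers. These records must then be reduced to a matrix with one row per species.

Before a detection enters the matrix, establish where the ant had been living and which tissue was extracted. Captive workers can acquire Actinobacteria, including Pseudonocardia itself, that their wild counterparts lack. Although Acromyrmex keeps native strains for years, other genera cannot be assumed to do so. Entire workers are ambiguous even when freshly collected, because several lineages house almost indistinguishable Pseudonocardia in the gut. Counting every detection therefore exaggerates host range.

The informative material consists of newly emerged workers and foragers, preserved at excavation from several colonies. Both ages are needed because abundance changes with age. Sequence their propleural plates and guts separately, and keep cuticular Pseudonocardia, gut Pseudonocardia and cuticular Actinobacteria as three characters.

Consistently positive field cuticles establish presence. Dominance is unnecessary, as Actinobacteria usually supply less than a quarter of field reads. Adequately sampled negative field cuticles establish absence, regardless of captive positives. Species represented only by captive or whole-ant records remain unknown.

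Acquisition has been examined in few colonies from one region. To assess it locally, resample the same colonies after captivity.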